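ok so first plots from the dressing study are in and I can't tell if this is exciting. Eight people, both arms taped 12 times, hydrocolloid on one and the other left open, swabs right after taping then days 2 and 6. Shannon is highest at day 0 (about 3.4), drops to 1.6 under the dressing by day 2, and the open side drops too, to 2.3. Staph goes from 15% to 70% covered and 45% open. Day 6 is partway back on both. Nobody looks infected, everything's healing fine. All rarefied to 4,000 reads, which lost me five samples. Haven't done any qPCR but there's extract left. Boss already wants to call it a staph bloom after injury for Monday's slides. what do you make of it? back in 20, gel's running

It's promising, but you can't call it a bloom yet, and day 0 is the part I'd distrust. Bacteria live mainly in the layers you taped off. On the upper buttock their DNA can be undetectable by about 15 strips, so 12 may have left very little. Reagent contaminants would then inflate diversity and dilute the staph share. That depth limit doesn't hold everywhere, so check your day 0 loads against blanks. The skin was also already injured, so "partway back" doesn't necessarily mean back to normal.

Even with a valid day 0, staph going from 15% to 70% could mean that it grew or that everything else declined, and either would lower Shannon. My bet is some real growth under the dressing, since staphylococci do well on moist, occluded skin. Covered versus open is your strongest comparison.

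Before Monday, I'd do these in order:

1. Run total 16S qPCR on the leftover extracts, with standards and any blanks. If day 0 matches the blanks, don't use its Shannon or staph percentage as a baseline. For samples above background, multiply load by staph fraction for a rough absolute abundance, or use a staph-specific assay if one is handy. A clear rise by day 2 supports expansion, while flat staph with a falling total means the others were lost.
2. Look at the day 0 taxa against your blanks. Lots of Ralstonia, Bradyrhizobium or similar would suggest background, even if you have no blanks sequenced.
3. Check which five samples dropped out. If they're mostly day 0, the loss is biased. Replot at a lower depth that keeps most of them and see whether the pattern holds.
4. Plot each person's two arms and test the paired day 2 difference. With eight people, consistency is more persuasive than the means.

For the slide, I'd use "Staphylococcus relative abundance is higher under hydrocolloid than on open skin two days after stripping", with "absolute load pending" if the qPCR isn't done. Short 16S reads don't reliably separate staph species, and normal healing fits ordinary commensals, so don't let it be heard as S. aureus.

Next round, take baselines from two separate patches away from the wounds, one intact and one stripped about 10 times, or fewer if needed to stay above blanks. Give each follow-up its own wound patch, since swabbing removes bacteria. Add covered and open unstripped sites, so you can separate injury from occlusion and a true overshoot from ordinary recolonisation.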